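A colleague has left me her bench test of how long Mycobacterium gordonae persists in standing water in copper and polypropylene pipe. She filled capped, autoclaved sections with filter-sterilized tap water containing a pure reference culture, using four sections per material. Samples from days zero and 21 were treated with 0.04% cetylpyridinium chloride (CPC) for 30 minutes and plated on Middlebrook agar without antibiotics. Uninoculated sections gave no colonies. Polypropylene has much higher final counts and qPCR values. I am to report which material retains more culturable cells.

High counts from standing water make me pause over what else might be growing. In building plumbing, stagnation can build up so much background flora that CPC leaves plenty behind, and those survivors get counted as mycobacteria. That requires a mixed community. These pipes and this water started sterile, only one organism went in, and the blanks stayed clear. I can therefore read the colonies as M. gordonae, and scaling the counts by an identified fraction would add nothing.

After my usual glance at colony appearance, I will convert the countable plates to CFU/L, allowing for volume and dilution. For each section I will calculate log10(day 21 ÷ day zero). Then I will compare the four copper values with the four polypropylene values and give the mean difference with its confidence interval.

CPC kills some mycobacteria, so I will describe the numbers as cells recovered after treatment. The qPCR values get their own column because they include dead cells. If the replicates bear out the difference, I will report better persistence in water held in polypropylene.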